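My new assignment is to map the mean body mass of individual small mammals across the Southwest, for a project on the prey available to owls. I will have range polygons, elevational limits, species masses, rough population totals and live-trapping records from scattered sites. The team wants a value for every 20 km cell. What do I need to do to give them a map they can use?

Above all, I need to test a map with equal species weights against the abundance-weighted one, using trapping sites held out from both. My instinct is to trust population divided by range area. Yet for midwinter birds, mainly in North America, equal weights track most trait averages better, probably because rough weights add error while ignoring abundance adds little bias. I can't assume that carries over to mammals, particularly if the small species are consistently the common ones.

I'll reserve the test sites first, then trim the ranges to each species' elevational limits. Trimming is workable, though whether it beats leaving ranges alone is an open question. I'll compare both richness and species identities with the trapping lists, since matching totals can conceal very different lists.

For each cell, my baseline will be the sum of species masses divided by the number of species. The competitor will be the sum of density times mass, divided by total density.

At the reserved sites, I'll calculate mean mass over individuals from captures per trap-night, unrounded and adjusted for capture probability where possible. The observations and both maps must use the same species set, so animals our traps can't sample come out of all three.

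I'll regress mapped on observed values and record R² and slope. I want a slope near one, because a map can order sites correctly while badly shrinking their differences.

I'll also plot local abundance against mass. A strong relationship would warn me against equal weights, but a flat plot won't settle things. That screen can miss useful weights, and uneven trapping success could hide a relationship.

If equal weights do at least as well on both measures, I'll deliver that map. If density weights clearly win, I'll try those. If both fit poorly, I'll ask for more trapping.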